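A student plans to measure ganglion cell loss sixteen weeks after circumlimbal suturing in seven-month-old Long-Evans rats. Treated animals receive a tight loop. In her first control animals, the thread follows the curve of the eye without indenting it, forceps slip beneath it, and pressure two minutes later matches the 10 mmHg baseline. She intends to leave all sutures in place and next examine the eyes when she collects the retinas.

Question 1. Do her checks show that the controls will keep a normal pressure?

They do not. A snug loop passes all of them, yet often drives pressure to 20 mmHg or more over three to five weeks. This happens even after eye growth ends. Her controls could therefore lose ganglion cells, making the treatment effect look too small.

Question 2. How should she tie them instead?

She should leave enough slack for the exposed segments to arch visibly above the conjunctiva once the knot is secured, and redo any loop that settles flat. The evidence is too sparse to specify a clearance, so she should photograph pilot eyes and reproduce those that hold normal pressure for five weeks or longer.

Question 3. What would justify calling an eye a valid control at week sixteen?

It must meet a rule chosen in advance and checked against baseline, such as having at least 80% of its weekly readings below 20 mmHg. She should measure all groups awake at a consistent time, examine individual trends and disclose exclusions. Some loose loops also raise pressure, so she needs extra rats.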